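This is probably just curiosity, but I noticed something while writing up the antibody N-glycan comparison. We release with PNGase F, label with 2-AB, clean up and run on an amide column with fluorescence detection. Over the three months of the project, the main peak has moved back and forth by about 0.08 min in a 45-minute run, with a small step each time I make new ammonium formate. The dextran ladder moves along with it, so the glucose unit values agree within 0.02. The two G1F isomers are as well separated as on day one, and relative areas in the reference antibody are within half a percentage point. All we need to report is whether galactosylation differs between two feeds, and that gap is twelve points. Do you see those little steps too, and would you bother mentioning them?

Small steps like those are normal on amide columns, and nothing here needs fixing. Each batch of ammonium formate differs slightly in pH and ionic strength, which nudges retention. Your 0.08 min is tiny, and the dextran ladder is correcting for it as intended. With unchanged G1F resolution and reference areas within half a point, it has no bearing on a twelve-point difference in galactosylation.

I wouldn't mention the steps themselves, but one sentence in the methods would show how stable the assay was: "Over three months, glucose unit values agreed within 0.02 and relative peak areas for the reference antibody within 0.5 percentage points." Then report the feed difference with the spread between replicate cultures.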